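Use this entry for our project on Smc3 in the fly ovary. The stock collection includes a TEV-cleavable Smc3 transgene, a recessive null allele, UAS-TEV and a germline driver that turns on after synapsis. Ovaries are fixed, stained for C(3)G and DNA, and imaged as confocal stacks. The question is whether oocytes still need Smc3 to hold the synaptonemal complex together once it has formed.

1. Make cleavable Smc3 the experimental females' only supply, so that all of it is vulnerable.
2. **Take negative controls from sisters with the same Smc3 genotype but no protease.** Their Smc3 stays whole. Keep UAS-TEV heterozygous in the parent to obtain them.
3. **Score induced cleavable/+ females as partial loss.** Cutting installed subunits can destabilize a structure even when one gene copy normally suffices. Using these females as the reference could conceal about half the effect.
4. Include protease-expressing flies with only normal Smc3, and uninduced null/+ flies, to expose toxicity and dosage effects. Both should match the negative controls.
5. Inspect early oocytes, because testing maintenance requires normal assembly.
6. Stage chambers by equatorial size and note when C(3)G disperses, ignoring dots because centromeres retain it.
7. Compare about 30 ovarioles per genotype with matched uninduced controls by Mann-Whitney test, since shifts can be small.
8. Repeat with another cut site and deGradFP to check for fragment artifacts.
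9. Measure the heterozygous shift yourself, because the expectation comes from Rad21 and experience varies between labs.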